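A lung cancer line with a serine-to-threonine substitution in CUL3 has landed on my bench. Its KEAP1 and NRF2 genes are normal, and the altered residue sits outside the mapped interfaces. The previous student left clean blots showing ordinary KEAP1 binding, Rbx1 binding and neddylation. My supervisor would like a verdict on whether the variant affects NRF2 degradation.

Writing "neutral" now could credit full activity to a ligase that assembles but barely degrades NRF2. Cullin changes this slight can weaken adaptor–substrate binding, though evidence is sparse. I therefore need KEAP1 pulldowns with vector, wild-type CUL3 and equally expressed variant, scored as NRF2 per recovered KEAP1. A short proteasome block will keep unequal NRF2 supplies from hiding weak capture. I also need separate, verified CUL3 and KEAP1 knockdowns. If NRF2 stays flat here while rising in several wild-type lines, I will suspect that this pathway has already stopped working.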